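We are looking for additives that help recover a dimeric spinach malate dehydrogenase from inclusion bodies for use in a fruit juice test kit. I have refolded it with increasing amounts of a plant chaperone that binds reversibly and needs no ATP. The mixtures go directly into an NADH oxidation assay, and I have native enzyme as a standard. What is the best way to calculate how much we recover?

Follow each reaction until well after the absorbance decline stops accelerating, trying 30–60 minutes with enzyme dilute enough that substrate lasts. Fit each trace's steepest sustained linear stretch, and report its blank-corrected slope as a percentage of the equivalent slope for equally concentrated native enzyme.

Starting rates could penalize your higher doses, because carried-over chaperone can keep nearly folded subunits from pairing for many minutes. The evidence for this comes from GAPDH with trigger factor, so check that your lag lengthens with added chaperone and shortens when you raise enzyme and chaperone together.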